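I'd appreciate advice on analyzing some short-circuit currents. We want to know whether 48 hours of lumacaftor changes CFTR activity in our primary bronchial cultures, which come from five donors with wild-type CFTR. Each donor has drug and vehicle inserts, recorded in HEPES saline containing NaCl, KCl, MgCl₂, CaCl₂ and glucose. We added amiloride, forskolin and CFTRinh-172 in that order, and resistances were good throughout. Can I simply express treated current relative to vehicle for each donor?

Yes, that comparison is appropriate. A saline without phosphate, like yours, is a concern when the current comes from corrector-rescued F508del-CFTR, because it makes the rescue look smaller. Your donors have wild-type CFTR, whose current is not detectably reduced by leaving phosphate out, so you can use the recordings you have.

For each insert, subtract the plateau after CFTRinh-172 from the plateau just before it, and divide by the membrane area. Apply the same rules for resistance and baseline stability to both groups. Average the replicate inserts within each donor and treatment, then calculate 100 × I(lumacaftor)/I(vehicle) for that donor.

Treat the five donors as your independent observations. Plot each pair of currents, and report the geometric mean ratio with a confidence interval calculated from the log ratios. If the interval is wide and includes no change, describe the result as inconclusive. Give the saline recipe, drug concentration and exposure time in your methods as you normally would.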